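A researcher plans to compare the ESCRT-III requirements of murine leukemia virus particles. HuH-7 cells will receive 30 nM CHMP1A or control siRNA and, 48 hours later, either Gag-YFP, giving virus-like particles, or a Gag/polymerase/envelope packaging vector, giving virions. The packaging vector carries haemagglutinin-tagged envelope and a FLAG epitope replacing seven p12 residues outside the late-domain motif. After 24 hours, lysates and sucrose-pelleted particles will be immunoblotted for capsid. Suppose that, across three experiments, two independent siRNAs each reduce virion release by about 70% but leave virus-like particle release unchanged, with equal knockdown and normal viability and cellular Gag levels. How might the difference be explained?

The likeliest explanation is that the two particles have different ESCRT-III requirements: efficient virion release needs CHMP1A, whereas Gag-YFP particles can bud without it. Envelope or polymerase proteins could alter where or how the bud assembles and which subunits it needs for scission. Alternatively, the bulky YFP fusion could change the Gag lattice so that the requirement is bypassed. These data do not distinguish those possibilities.

Agreement between two siRNAs argues against an off-target effect, while equal knockdown, viability and cellular Gag point to a difference in particle release.

Could the FLAG epitope be responsible? The part of p12 that recruits the budding machinery is its PPPY late domain, which remains intact. CHMP1A acts several steps downstream, so a short substitution elsewhere would have to create a need for one particular late-acting subunit. That is a remote possibility beside the much larger differences between these constructs. Adding envelope and polymerase separately to Gag, with and without YFP, would locate the determinant.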